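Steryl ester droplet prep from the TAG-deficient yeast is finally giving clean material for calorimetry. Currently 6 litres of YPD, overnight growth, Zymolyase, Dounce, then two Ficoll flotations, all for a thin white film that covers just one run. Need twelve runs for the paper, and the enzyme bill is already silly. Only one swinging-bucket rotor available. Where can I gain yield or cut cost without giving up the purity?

I'd raise the ester content per gram of cells first, since enzyme cost follows biomass.

1. Try 24 hours at 37°C, which raises steryl ester content in TAG-deficient cells. The gain is less certain in YPD than in minimal medium, so compare with overnight and 36 to 48 hours at 30°C in well-aerated flasks, using TLC per gram. Overexpressing ARE2 is worth testing too. Heat and ARE2 can both alter lipid composition and shift the transitions, so recheck composition and use one condition for all twelve runs.
2. Pretreat with 10 mM DTT in 100 mM Tris, pH 9.4, for 10 minutes, then titrate Zymolyase 20T from 0.5 to 2 mg per gram. Older cells resist digestion, so judge by ester recovered per milligram of enzyme.
3. Rehomogenise the debris pellet to release trapped droplets.
4. Keep both flotations, but pool crude layers into fewer, narrower tubes for the second.

If enzyme still dominates, trial bead milling and compare purity and thermograms. Reversible transitions also let you rescan samples, although rescans aren't independent replicates.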